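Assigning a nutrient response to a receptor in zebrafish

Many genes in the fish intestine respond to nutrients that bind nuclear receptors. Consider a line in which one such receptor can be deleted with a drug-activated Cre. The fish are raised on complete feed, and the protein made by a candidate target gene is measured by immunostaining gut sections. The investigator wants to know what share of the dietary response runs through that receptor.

The order of treatments matters greatly. Complete feed induces the target beforehand, and expression that outlasts the receptor makes dependence look small. The investigator therefore withholds the nutrient until staining is low, triggers and verifies deletion, and only then returns the nutrient, which also restores the signal in controls.

For each genotype, induction is the refed signal minus that of fish left depleted. Dependence equals 1 − (knockout induction / control induction). Because this approach rests on limited mouse evidence, first establish that withdrawal lowers the fish target and refeeding restores it.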